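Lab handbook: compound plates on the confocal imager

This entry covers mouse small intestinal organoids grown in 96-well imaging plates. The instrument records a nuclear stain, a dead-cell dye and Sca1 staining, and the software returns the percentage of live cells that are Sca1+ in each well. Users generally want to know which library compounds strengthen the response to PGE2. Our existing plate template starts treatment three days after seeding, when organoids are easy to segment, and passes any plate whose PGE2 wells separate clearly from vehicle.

A plate run on that template can pass quality control while scoring real enhancers as inactive. YAP, which drives the revival state, is spontaneously active for about 72 hours after seeding and then subsides. Compounds that maintain it without triggering it need to arrive early. PGE2 still works later, so its wells cannot reveal the loss.

1. Stain spare untreated wells for nuclear YAP daily through Day 4. This shows when activity falls in your plates, and dosing must precede that fall.
2. Seed fragments on Day 0 and dispense compounds on Day 1. This choice matters most, so adapt segmentation to smaller organoids instead of waiting for growth.
3. Lay out vehicle, compound, PGE2 and combination wells from the same seeding. Matching their ages accounts for Sca1 induced by passaging.
4. Put 500 µM melatonin, with and without PGE2, on each plate. A reference enhancer tests whether the plate can detect potentiation.
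5. Renew treatments on Day 2, adding 500 nM PGE2 where assigned. Reduce that dose if the signal saturates, since a ceiling hides enhancement.
6. Stain and image on Day 3. Score death from the dye, because poor budding may only mean reversible quiescence.
7. Compute (combination − PGE2) − (compound − vehicle) for each biological replicate. Repeatedly positive values indicate a more than additive effect. Check Clu expression so that hits rest on a second marker.
8. Retest hits and important negatives with Day 1 and Day 3 starts of equal duration, measuring active YAP and its targets. An exclusively early effect suggests maintenance of existing activity.
9. Label negatives from the old template "negative with Day 3 addition; early addition untested." Rerun them early before changing concentrations or removing them.

Evidence for this timing is limited to one compound at a high dose, and the mechanism is inferred. Direct YAP activators may work at either age. Human, colonic and reinjured cultures need their own time course.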